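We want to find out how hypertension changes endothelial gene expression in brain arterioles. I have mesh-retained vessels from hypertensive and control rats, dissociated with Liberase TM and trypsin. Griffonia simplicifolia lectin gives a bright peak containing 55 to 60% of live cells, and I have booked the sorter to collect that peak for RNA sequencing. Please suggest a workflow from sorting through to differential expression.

Change the sort gate first, since that peak would probably give you a smooth muscle transcriptome. The lectin is a familiar endothelial label in mouse brain, but in this rat preparation it binds vascular smooth muscle while CD31-positive endothelium stays unstained. No later analysis can recover cells you discarded.

1. Pilot lectin-FITC, anti-CD31-PE, anti-CD11b in a third colour and a viability dye. The evidence is limited and labs disagree, so test both rat groups, as disease might alter binding.
2. Plot lectin against CD31, expecting two distinct single-positive clouds. If many cells carry both labels, lectin alone cannot assign identity.
3. Sort live, single, CD31-positive, CD11b-negative cells as endothelium. Save the lectin-positive cells lacking both antibody labels as presumptive smooth muscle.
4. Compare both fractions with whole cortex by quantitative RT-PCR. Acta2 and Myh11 should be enriched in the lectin fraction, and Pecam1 in the CD31 fraction.
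5. Make libraries from the verified CD31 fraction, and compare groups using independent isolations as replicates.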